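What can a replicate never tell you? Ecologists infer how plankton feed by matching seawater RNA to a reference database. A seasonal change of diet can appear with one database and vanish with another, probably because missing references resemble silent genes. Resampling the reads gives no warning.

Immunologists judge vaccines by how well rabbit antibodies inhibit parasites. For unknown reasons, one vaccine can yield different potencies in different cohorts, so reassaying stored comparator serum merely confirms that cohort's peculiarity. In both fields, the repeats inherit something that shapes the answer.

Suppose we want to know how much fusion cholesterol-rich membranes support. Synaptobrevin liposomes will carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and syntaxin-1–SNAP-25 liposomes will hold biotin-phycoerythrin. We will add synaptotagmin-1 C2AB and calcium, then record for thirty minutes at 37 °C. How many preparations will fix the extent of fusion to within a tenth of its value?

Every preparation would repeat one arbitrary assignment, and scatter cannot measure the influence of something that never varies. Probe placement corresponds to the database or archived cohort, and further preparations to resampled reads or reassayed serum. With C2AB, this placement can give much larger signals than its reverse, so we could report extensive fusion with undeserved precision. Unlike fresh rabbits, fresh liposomes would expose nothing unless we deliberately changed the design.

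Both lipid and content signals can depend strongly on which population carries which probes, so settle that before choosing a sample size. Make four batches, giving each SNARE population each probe set, and confirm matching size, lipid concentration and protein incorporation. Run both pairings together across independent preparations, with 5 µM unlabelled streptavidin outside. If they agree, calibrate the signals and use their scatter to plan replication. If they differ beyond that scatter, report both, and call neither one, nor their average, the extent of fusion.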